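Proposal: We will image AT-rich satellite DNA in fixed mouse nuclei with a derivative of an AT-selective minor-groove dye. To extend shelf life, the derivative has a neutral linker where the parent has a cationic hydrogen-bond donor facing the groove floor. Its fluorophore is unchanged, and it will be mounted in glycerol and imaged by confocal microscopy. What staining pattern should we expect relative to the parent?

Review: The substitution falls on a group that touches the target. Such contacts can select in two ways at once, by stabilizing the preferred complex and by making alternatives uncomfortable. Abolishing both can do more than blur a preference, because nothing obliges the sites to finish level.

Here the donor probably favors the electronegative AT-rich groove and may conflict with guanine's amino group. It would be natural to expect the same bright satellites with less contrast, but they could instead be dimmer than their surroundings. Bright regions would then be wrongly labeled AT-rich. This is a suspicion for your dye, whose remaining scaffold might preserve its selectivity.

Removing a recognition group can reverse sequence preference. The evidence is narrow: a neutral-linker analog of the DNA crosslinker colibactin favors GC-centered sites and barely reacts at the natural AT-rich target, and the linker isn't proven solely responsible.

Please make the prediction conditional on a binding test. Titrate parent and derivative in the same buffer against matched single-site duplexes, with single and double GC substitutions in and beside the site. Rank affinities within each dye, since brightness alone can mislead. Interpret the derivative's staining as AT content only if the rankings agree, including on sequences the parent rejects.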